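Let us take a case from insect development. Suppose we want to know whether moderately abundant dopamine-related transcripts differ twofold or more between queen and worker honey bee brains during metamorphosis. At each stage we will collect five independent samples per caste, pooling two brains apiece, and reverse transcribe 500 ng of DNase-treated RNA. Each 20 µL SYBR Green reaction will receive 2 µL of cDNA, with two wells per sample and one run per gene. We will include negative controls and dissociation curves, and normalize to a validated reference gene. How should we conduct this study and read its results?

The transcript begins in a brain that is changing quickly, so the castes should be matched by developmental landmarks such as eye and cuticle pigmentation, since queens develop faster. Brains should be dissected cold, cleared of retina and epidermis, and frozen promptly. Epidermis matters because it expresses dopamine-synthesis genes for cuticle tanning, but clean dissection keeps this contribution small.

Some RNA is then lost during extraction and DNase treatment, and only part is copied into cDNA. Fixed input and the validated reference largely cancel these shared losses. Assuming a 20 µL reverse transcription, each well receives about 50 ng of RNA equivalent. A moderately abundant transcript should contribute thousands of copies or more, making random sampling negligible. Carried-over reaction mix is about a tenth of the well volume, which is normally tolerated, and a dilution series will confirm efficiency. No-enzyme controls, water controls and dissociation curves reveal signal from genomic DNA or primer dimers.

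At the final measurement, two wells might seem too few. Typical well-to-well scatter is roughly 0.15–0.2 cycle, however, and averaging duplicates for both target and reference leaves about that much error per normalized sample. A twofold difference is a whole cycle. With biological scatter of roughly 0.4 cycle, total scatter is about 0.45, and a third well would barely reduce it. Keeping each gene on one run also prevents run offsets from becoming caste differences.

The study can proceed as designed. Duplicates should be averaged, pairs differing by more than about half a cycle repeated, and castes compared within each stage on the ΔCq scale, with five pools as the sample size. The standard error of a difference will be roughly 0.3 cycle, giving a good chance of detecting twofold changes. Efficiency-corrected fold changes can be read as real differences in relative transcript abundance, while a null result excludes a twofold change only where its confidence interval does.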